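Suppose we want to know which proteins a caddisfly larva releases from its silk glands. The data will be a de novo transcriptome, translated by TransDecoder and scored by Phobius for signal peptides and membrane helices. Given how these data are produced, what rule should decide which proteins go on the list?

Follow a sequence through the pipeline. The assembler reconstructs a transcript, TransDecoder proposes a protein, and Phobius labels the residues it receives. Signal peptides and membrane helices both have hydrophobic cores, and some predicted proteins that resemble secreted families come out with an early helix and no signal peptide. This happens among ribbon worm toxin candidates, and we cannot assume that silk glands are exempt.

A rule that accepts only first-pass signal peptides removes all such proteins without warning. It follows that they must be collected before filtering.

Next, ask whether each hydrophobic stretch reads as a signal peptide when the protein begins beside it. Translation normally begins with methionine, so choose the methionine closest to the helix, delete everything before it, note the edit and run Phobius again.

A changed call is a prediction about a sequence we edited, so in caddisflies it needs independent support. Align a sample of the switched proteins with curated homologs. If these are secreted and start near the chosen methionines, define the putative silk gland secretome as the positives from both runs.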